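Ethyl acetate extraction is meant to pull rhamnolipids, which are bacterial surfactants, out of culture fluid for weighing. I've been reading that at the wrong pH a layer forms between the liquids, probably protein that traps the product. The solvent then holds far too little, and a productive culture looks poor.

My note in the margin says that a yield reflects both what was there and how readily it came out.

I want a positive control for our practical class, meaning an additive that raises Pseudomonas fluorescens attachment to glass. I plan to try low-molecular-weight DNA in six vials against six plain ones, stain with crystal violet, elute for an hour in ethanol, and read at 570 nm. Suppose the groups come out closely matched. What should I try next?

My instinct would be to change the dose. But I too would be judging an amount by what a solvent brings out, and recovery needn't be constant between conditions. My ethanol is their ethyl acetate, and the film on the glass is their troublesome layer, though the chemistry needn't be alike. Films grown with short DNA can keep more dye through an ethanol elution. I could abandon a working additive because its extra stain never reached the cuvette, however tight my replicates were.

The surfactant chemists can assay their starting fluid, whereas I have no starting figure, so I must measure the remainder directly. I'll keep all twelve vials, drain them, and give each an hour in 10% acetic acid, using the same volume as for ethanol. I'll read that at 570 nm against acetic acid and compare both fractions before ordering another additive.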